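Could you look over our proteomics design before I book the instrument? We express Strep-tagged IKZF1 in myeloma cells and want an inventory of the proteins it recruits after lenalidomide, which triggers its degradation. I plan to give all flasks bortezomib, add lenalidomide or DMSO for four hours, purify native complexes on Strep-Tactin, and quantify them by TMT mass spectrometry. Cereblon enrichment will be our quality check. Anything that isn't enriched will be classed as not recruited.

Your "not recruited" class could end up containing real partners. A blocked proteasome can loosen some associations while bait yield and a positive control improve, so cereblon cannot vouch for the rest. Bortezomib in the DMSO flasks won't restore a difference it has suppressed, and mass spectrometry cannot recover a complex lost in the cell.

I would proceed as follows.

1. Follow IKZF1 and available known partners through a lenalidomide time course without bortezomib. Pick an early point with detectable binding, even if some bait has gone.
2. Make lenalidomide versus DMSO at that point, without bortezomib, your main comparison. Grow more cells to make up the yield.
3. Use spare channels for the same pair with bortezomib, which may help certain partners. Include untagged cells for background.
4. Divide each background-subtracted protein intensity by recovered IKZF1 intensity.
5. Retest any negative obtained only under bortezomib, with and without it in parallel.

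This precaution rests on scant evidence from another bait and inhibitor. Comparing your two pairs will show whether it matters for IKZF1.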